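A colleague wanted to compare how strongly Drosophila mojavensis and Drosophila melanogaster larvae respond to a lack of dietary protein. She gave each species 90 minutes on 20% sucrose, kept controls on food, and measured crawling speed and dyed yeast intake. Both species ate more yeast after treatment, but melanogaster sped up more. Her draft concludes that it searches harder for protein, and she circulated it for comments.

The feeding data support a protein appetite in both species, but the claim about searching does not follow. At 0.58 M (200 g/L divided by 342 g/mol), sucrose also takes water from larvae. In melanogaster, this exposure roughly doubles drinking, and a quarter of an hour on water brings crawling back to about normal with no protein supplied. The two species might simply differ in how well they retain water. That is only a possibility for mojavensis, and it needs checking.

The essential revision is a water rescue in each species. After the sucrose period, move some larvae to plain water for 15 minutes and leave others where they are. Track both alongside fed controls. If water removes the increase in speed, the draft should discuss water balance. Any surviving increase is a candidate nutritional effect. Yeast intake needs a separate rescue, and all rinses must be quick and equal, since soaking could erase the response.

The revised design should also include larvae starved on wet paper for the same time, some of them then refed for 15 minutes. In melanogaster, starvation produces fast, straight crawling that food reverses. She should measure drinking and yeast intake under all three diets, expecting extra yeast feeding after either deprivation but extra drinking only after sugar. Yeast remains the right test food, because sugar-fed larvae may eat no additional standard medium.

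Complete food containing 20% sucrose would check the appetite claim, as normal yeast intake there implicates missing protein. Sucralose at matched osmolarity could support an osmotic effect on speed, though it also withholds food. Exposures should stay well under five hours to avoid deaths.

These tests infer dehydration and cannot exclude a role for sugar or protein hunger. If she adds none of them, she should report appetite separately and state that her design cannot distinguish thirst from protein hunger as the cause of faster crawling.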